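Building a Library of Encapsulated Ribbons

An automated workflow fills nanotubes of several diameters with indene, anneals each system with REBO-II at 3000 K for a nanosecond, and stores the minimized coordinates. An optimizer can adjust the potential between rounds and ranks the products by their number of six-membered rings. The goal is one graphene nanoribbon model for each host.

Ring count alone can reward cages, which also contain hexagons. Weaker C–H bonds promote fusion, but once too little hydrogen remains to terminate the edges, the carbon tends to close on itself. Let the optimizer vary only the attractive C–H exponent, normally 1.4344 Å⁻¹. Begin near 1.54, a 3.8 eV bond, and cover 1.50–1.57 on a 0.01 grid. Alongside abundant hexagons, require roughly 0.3 attached hydrogens per guest carbon and a mean guest-atom distance from the best-fit plane below about 0.8 Å. Tune each diameter separately, because the narrow working range may move.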